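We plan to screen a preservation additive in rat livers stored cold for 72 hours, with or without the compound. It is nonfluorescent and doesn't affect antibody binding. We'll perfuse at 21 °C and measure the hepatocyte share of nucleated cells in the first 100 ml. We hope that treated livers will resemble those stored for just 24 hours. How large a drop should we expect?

Interference with staining is what most people would query, but your compound's properties dispose of that.

Consider instead that your score depends on cells arriving whole and arriving early. Where severe damage interferes with either, the score climbs with moderate injury and then falls again, so a partial rescue can push it upwards.

Your controls lie beyond that peak. Their first effluent should contain about 5% hepatocytes, whereas livers behaving like 24-hour organs would give nearer 40%. Success could therefore look like an eightfold worsening, and you might discard a protective compound. The low reading may reflect lysis in storage or delayed detachment, but the cause isn't known.

Since the worst livers deliver their intact hepatocytes later, score the additive on what accumulates throughout recirculation. Run off the first 100 ml, circulate about 400 ml for three hours with the same pressure limits in both arms, and sample the mixed reservoir before flushing. Include untreated 24-hour livers as a benchmark. In that sample, the protection you hope for should lower the share from about half to roughly a sixth.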